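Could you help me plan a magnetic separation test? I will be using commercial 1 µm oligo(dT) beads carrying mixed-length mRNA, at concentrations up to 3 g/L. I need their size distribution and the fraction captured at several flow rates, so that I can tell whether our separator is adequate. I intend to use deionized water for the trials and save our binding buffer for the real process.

Check the liquid before committing to water. Lab-coupled oligo(dT)25 MyOne beads with purified RNA of around 900 bases clump in it within minutes despite stirring, yet stay single in stirred high-salt SDS lysis/binding buffer. Clumps are easier to catch and can flatter a separator. Your beads and RNA differ, so test them directly.

1. Wash one loaded portion thoroughly into water and another into process buffer. Residual detergent could mask clumping.
2. Bring both to 3 g/L, probe-sonicate each (1 minute, 52.3 kW/m³, 0.4 L) and stir identically.
3. Size them immediately and after 5 and 20 minutes, diluting each in its own liquid. Comparison with 1 µm reveals clumping, though not its cause.

Sonicate after storage and before each separator trial too, doing so before loading if you need undamaged RNA. If neither portion clumps, water is acceptable for sizing at that concentration and duration. If the buffer portion clumps, follow size throughout every run. If only the water portion clumps, do all sizing and capture tests in buffer.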